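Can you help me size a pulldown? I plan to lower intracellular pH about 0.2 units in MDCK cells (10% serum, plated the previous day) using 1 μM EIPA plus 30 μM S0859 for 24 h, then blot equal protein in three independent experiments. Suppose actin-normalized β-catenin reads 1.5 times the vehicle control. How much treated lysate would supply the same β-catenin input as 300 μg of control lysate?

With equal protein loaded and a signal in the linear range, an actin-normalized blot reports β-catenin per microgram of lysate, provided actin is similar across lanes. The mass you need therefore scales inversely with the fold change. Could a day of inhibitors kill enough cells to distort that ratio? A 0.2-unit drop is mild for MDCK cells in serum, detached cells are lost in the wash, and equal loading corrects for a lower yield, so I would not adjust for it.

Use 300 ÷ 1.5 = **200 μg of treated lysate** to match 300 μg of control. Bring both to the same volume with lysis buffer before adding the beads.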